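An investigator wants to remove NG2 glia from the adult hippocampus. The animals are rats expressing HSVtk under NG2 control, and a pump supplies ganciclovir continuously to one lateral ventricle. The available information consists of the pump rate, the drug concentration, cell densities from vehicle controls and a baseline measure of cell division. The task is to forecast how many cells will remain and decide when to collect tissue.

Predict near-complete ablation after two days at a high dose, however rarely the cells divide at baseline.

To see why, write the loss over a short interval as living cells × fraction dividing × chance that a dividing cell is killed. Holding the middle term at its resting value, below 1%, produces a slow decline. But that term changes. NG2 glia respond to vacancies by dividing, and with drug always present, attempted replacement creates more vacancies. The dividing fraction probably climbs as the population falls, until almost every cell has been exposed. Even a compromise forecast of 70% loss would leave dozens of times too many survivors.

Build the forecast in four steps.

1. Find the daily dose in micrograms from concentration (mg/ml) × flow (μl/h) × 24. The high-dose recipe is 10 mg/ml at 1 μl/h, or 240 μg.

2. Multiply control density by the surviving fraction. At this dose, use a highly variable 0.15 or so for one day and less than 0.01 for two. With 0.5 mg/ml at the same flow, allow about a week to approach zero.

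3. Match collection to the aim. Choose two days for full removal or the first day to follow the decline. For partial removal, pilot lower doses with early sampling.

4. Count NG2/Olig2 double-positive cells by hemisphere, because debris and pericytes also carry NG2 and the infused side loses more. Look for extra Olig2-positive, NG2-negative cells as a sign of marker loss. Give BrdU during infusion to test recruitment, and assess drug-treated wild types, pericyte coverage and blood-brain barrier leakage.

Anticipate inflammation and substantial neuronal death as well. The evidence is narrow and laboratories disagree, so confirm the time course in your own line. The forecast should not be extended to distant regions, systemic dosing, drug withdrawal or cells that stay quiescent.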